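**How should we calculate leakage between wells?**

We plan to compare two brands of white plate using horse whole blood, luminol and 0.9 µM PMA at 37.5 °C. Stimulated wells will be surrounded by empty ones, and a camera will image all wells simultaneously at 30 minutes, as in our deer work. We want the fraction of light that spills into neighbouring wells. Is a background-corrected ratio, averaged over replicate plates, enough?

**Best answer**

Reusing another species' endpoint can be risky, since a slow response sampled early passes for a small one. That applies to horse blood, which under these conditions peaks at about 50–60 minutes, where deer take 10–15. To measure the burst itself you would record for at least 90 minutes, and your image will indeed catch it on the way up.

However, this only misleads if the answer depends on how large the response becomes. Optical leakage is proportional to the source's brightness, and you capture source and neighbour in one exposure, so the stage of the burst cancels out.

Keep your 30-minute image. Subtract the camera background, divide each neighbour's signal by its source well's, and average across plates for each brand.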